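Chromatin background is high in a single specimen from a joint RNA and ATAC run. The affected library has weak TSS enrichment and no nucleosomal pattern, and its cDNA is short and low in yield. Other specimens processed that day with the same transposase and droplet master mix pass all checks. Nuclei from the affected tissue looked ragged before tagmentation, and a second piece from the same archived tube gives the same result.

That specimen most likely degraded before it reached the assay. Ragged nuclei, unstructured chromatin and short cDNA indicate damage to the tissue itself, while the passing specimens clear the shared reagents and the second piece makes a one-off prep error unlikely. The usual causes are a delay before freezing or a thaw in storage, followed by necrosis in the sampled region.

The best fix is a different aliquot, ideally frozen or stored separately, or a replacement specimen. Check the collection and freezer records, including those of other tubes with the same history. For confirmation, extract RNA directly from a shaving of the tissue alongside a specimen that passed, and run both on a Bioanalyzer or TapeStation. A RIN around 7 or above is reassuring, whereas a much lower value than the control places the damage before nuclei isolation. Smeared genomic DNA supports that too.

Only if both are intact would I try this tube again, since the tissue may then just be unusually fragile. Homogenize straight from frozen in cold buffer with about 1 U/µl RNase inhibitor, halve the detergent, use fewer strokes and clean up over iodixanol. Proceed only if the nuclei have smooth outlines and a small bulk ATAC reaction shows a nucleosomal ladder. Cleanup can enrich surviving nuclei but cannot repair damaged ones.

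If it is degraded and irreplaceable, a probe-based RNA assay or ribosomal-depletion bulk RNA-seq may still give useful expression data. Exclude the current library from the joint analysis and record why, because degradation can masquerade as biology and batch correction won't rescue it.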